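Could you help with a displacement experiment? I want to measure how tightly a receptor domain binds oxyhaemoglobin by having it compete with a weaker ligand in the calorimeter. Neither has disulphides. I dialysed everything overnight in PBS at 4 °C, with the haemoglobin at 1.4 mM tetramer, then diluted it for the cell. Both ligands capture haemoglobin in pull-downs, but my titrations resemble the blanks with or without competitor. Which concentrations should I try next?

Change the preparation before the concentrations. Millimolar oxyhaemoglobin left overnight without reductant can lose binding activity even in the cold, probably because autoxidation produces superoxide and peroxide that attack surface residues. Diluting it afterwards repairs nothing, so every arm of your experiment may have inherited the same fault.

1. Take fresh proteins, because adding reductant now may not rescue these. Save some old haemoglobin as a control.

2. Dialyse all three overnight at 4 °C against excess PBS with fresh 1 mM β-mercaptoethanol, or 70 μL of neat liquid per litre. Keep the dialysate for every dilution and blank.

3. Establish direct binding first. At 25 °C, inject 2 μL portions of about 1.3 mM tetramer into each ligand separately at 130–200 μM.

4. Subtract a complete titration of haemoglobin into dialysate, since tetramers dissociating on dilution give their own heat signal. One ligand per αβ dimer corresponds to 0.5 tetramers per ligand.

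5. Cross-check with fresh proteins gel-filtered into one buffer, promptly injecting 600–800 μM ligand into 20–40 μM haemoglobin. Subtract a ligand-into-buffer blank. This can work without reductant and should give a broadly similar affinity, if solubility allows saturation.

6. Test an established binder against the old and protected haemoglobin. Binding to only the protected batch implicates handling. This check matters because the precaution rests on one receptor system, without direct measurement of oxidation. A normal visible spectrum cannot replace it, as that reports only on the haem.

7. If protected samples remain silent, change the temperature in case the binding enthalpy is near zero, and repeat the pull-downs on those samples. Weak binding can disappear beneath the dissociation background.

Once direct binding is measurable, return to the displacement experiment using protected or freshly gel-filtered haemoglobin.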